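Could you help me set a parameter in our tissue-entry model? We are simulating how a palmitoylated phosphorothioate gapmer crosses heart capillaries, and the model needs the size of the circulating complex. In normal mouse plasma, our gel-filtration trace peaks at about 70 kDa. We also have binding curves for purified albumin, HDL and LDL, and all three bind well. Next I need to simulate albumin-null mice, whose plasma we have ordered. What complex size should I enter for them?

The usual approach hands albumin's load to lipoproteins, but it overlooks backbone-binding proteins and could inflate your size severalfold. Enter 60–80 kDa provisionally. Histidine-rich glycoprotein is scarce, binds tightly and is roughly albumin-sized, so it could hold the peak there, although its role is unconfirmed.

Add it and transferrin to your binding panel. For each carrier, calculate w = C/Kd from its binding-site concentration in null plasma. Sum the trace-level shares, w/(1 + Σw), by size. Check against a null-plasma trace before fixing the parameter, and test carrier identity by depletion and add-back.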